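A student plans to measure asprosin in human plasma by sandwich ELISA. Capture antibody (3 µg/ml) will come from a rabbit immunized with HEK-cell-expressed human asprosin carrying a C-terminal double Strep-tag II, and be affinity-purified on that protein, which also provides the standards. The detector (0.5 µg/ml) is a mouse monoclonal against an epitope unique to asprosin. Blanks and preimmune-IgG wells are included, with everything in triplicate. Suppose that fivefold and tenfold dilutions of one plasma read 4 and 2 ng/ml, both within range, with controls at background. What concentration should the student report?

Correcting for dilution, I get 4 × 5 = 20 ng/ml and 2 × 10 = 20 ng/ml. The agreement argues against appreciable matrix interference, which would usually weaken with dilution. It can't expose a constant calibration error, though, so I should consider the tag.

The rabbit may have made antibodies to the Strep-tag, and purification on the same protein would retain them. Could they capture the standard better than native asprosin, making plasma read low? They would need to supply a substantial share of the capture activity. The tag is short beside roughly 140 residues of asprosin, so I expect antibodies to asprosin itself to dominate. Anti-tag antibodies also couldn't create a signal alone, because detection requires an asprosin-specific epitope.

I also wonder about plasma antibodies bridging the rabbit and mouse reagents. That should produce signal in the preimmune-IgG wells too, and those are at background.

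Neither concern gives me a reason to adjust the result. The student should report 20 ng/ml asprosin in the undiluted plasma, calibrated against the recombinant standard.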